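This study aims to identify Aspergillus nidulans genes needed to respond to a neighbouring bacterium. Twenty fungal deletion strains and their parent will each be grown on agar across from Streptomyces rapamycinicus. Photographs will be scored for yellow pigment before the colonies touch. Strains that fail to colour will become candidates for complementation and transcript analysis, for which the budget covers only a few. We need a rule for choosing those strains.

The shortlist will be useful only if a responding strain is reliably recognisable. S. rapamycinicus induces the pigment without contact, and the colour is obvious in thin mycelium on nutrient-free agar. It appears to be much less obvious in dense colonies on minimal agar. Screening on that medium could send strains with an intact response into expensive follow-up, so all nutrients will be confined to plugs.

1. We will prepare base agar with only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, and cut two 15 mm wells on opposite sides of each plate.
2. One well will receive Aspergillus minimal agar with the supplements needed by the strain collection. The other will receive M79 agar.
3. The fungal plug will be inoculated with 1 µL of spores at 5 × 10⁶/mL, and the M79 plug with 1 µL of bacterial spores at 5 × 10⁸/mL.
4. Every strain will have three paired plates and three fungus-only plates, because a deletion might change its background colour. The parent will be included in every batch.
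5. Plates will be kept at 30°C for seven days and photographed daily. A scorer unaware of genotype will record colour on the side facing the bacterium, the remaining gap and the extent of growth.
6. A strain will count as responsive if that side becomes yellower than its own controls before contact. Strains that are already yellow alone, or that barely leave the plug, will be listed as unscorable.
7. Any batch in which the parent fails to respond will be repeated before its mutants are classified.

We will advance to complementation those strains that spread toward the bacterium as far as the parent does, yet remain pale on all three paired plates.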